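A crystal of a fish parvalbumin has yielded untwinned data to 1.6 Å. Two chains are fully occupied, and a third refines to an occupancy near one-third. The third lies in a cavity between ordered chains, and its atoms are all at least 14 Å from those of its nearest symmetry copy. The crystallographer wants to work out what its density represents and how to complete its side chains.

Bragg diffraction reports the average cell, so a molecule with occupancy q and its mate contribute qρ(x) + qρ(Sx), where S is the symmetry operation. When both terms occupy the same space, no contour separates them, and rebuilding in a temporary ordered supercell helps.

Here the copies are 14 Å apart. Within the third chain, the second term vanishes, leaving ρ(x)/3, a faint but unmixed image. Therefore, build as usual in the measured cell, at about a third of the normal contour. Refine a group occupancy, and check geometry and difference density.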